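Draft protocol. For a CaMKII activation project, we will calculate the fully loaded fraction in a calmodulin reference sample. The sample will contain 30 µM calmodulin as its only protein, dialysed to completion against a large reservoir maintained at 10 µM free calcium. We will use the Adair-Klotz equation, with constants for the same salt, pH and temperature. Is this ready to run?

Comments. Applying an equilibrium formula to a multisite protein below saturation can go badly if loading is unfinished or drains the ligand. In CaMKII models read seconds after a small calcium addition, it can give a hundredfold more autophosphorylation than lobe-resolved kinetics, probably because both lobes are rarely full together. That outweighs the severalfold loss from letting only full calmodulin bind.

This sample, though, will have reached equilibrium, and the reservoir replaces whatever calcium it binds. There is no kinase to shift the affinities and no timed reaction. The equation describes exactly this state, including its partly loaded molecules, so proceed.

1. Enter 10 µM as free calcium.
2. Evaluate the four-ion fraction with the matched constants.
3. Multiply by the calmodulin concentration and record the result.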